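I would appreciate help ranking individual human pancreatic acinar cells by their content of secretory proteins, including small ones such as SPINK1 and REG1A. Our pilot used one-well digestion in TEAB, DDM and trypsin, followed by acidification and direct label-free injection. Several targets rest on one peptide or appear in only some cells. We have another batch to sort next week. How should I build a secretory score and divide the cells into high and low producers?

Each protein value in your table is assembled from whichever peptides leave the well in a searchable form. Small secretory proteins are often rich in disulfides, and your digest leaves those intact. Scoring now could confuse poor detection with low production, and imputation cannot supply the missing evidence. Fix next week's preparation first.

1. Start with fresh 1 mM DTT in 100 mM TEAB, pH 8.5, with 0.01% DDM and 3 ng/µL trypsin. Include 1.5 ng/µL Lys-C for more complete cleavage.
2. Digest each cell in 1 µL, tightly sealed, for two hours at 50 °C.
3. Quench at once with 3 µL of 0.5% TFA and keep cold. Near pH 2, the freed thiols persist without alkylation.
4. Make sure the search does not force carbamidomethyl onto cysteine.

This has not helped uniformly across labs. Before committing the batch, run similarly sized cells with and without DTT in random order, excluding match-between-runs and multi-cell references. Look for better target coverage with no overall loss.

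Then score consistently measured proteins from a single recipe. Check that low producers are not simply late injections, which could indicate reoxidation.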